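See a faint signal in a competitive vaccine assay, and you might hastily conclude that there is plenty of antigen. But the preservative thimerosal also fades that signal, possibly by injuring the detection reagents. A reference without preservative never shows you the problem.

See no amplification from cat faeces, and you might conclude that there are no parasites. Yet substances surviving DNA extraction can stall the PCR, sometimes even after an extra wash. Both readings partly report on the rest of the sample.

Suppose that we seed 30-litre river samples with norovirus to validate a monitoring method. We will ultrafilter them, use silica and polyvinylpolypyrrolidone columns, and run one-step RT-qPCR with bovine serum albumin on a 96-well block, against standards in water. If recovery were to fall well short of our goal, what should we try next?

Notice that recovery is judged by a reaction calibrated in cleaner liquid. When impurities slow that reaction, material that is present gets counted as lost. Our thimerosal is the river's humic matter, which, like the faecal inhibitors, can outlast cleanup. This time the error is downward, and we might discard a perfectly good filter.

Having albumin in the tube doesn't exclude this, because it may restore only a cycle. Try adding T4 gene 32 protein at 25 ng/µL, keeping albumin at 400. It can restore five to eight cycles, though the evidence is modest and laboratories don't all agree. So spike norovirus RNA into finished, unseeded extract and into water, with and without it, in triplicate. If it works, the extract's delay should shrink. If more than two cycles remain, dilute or purify further, and then measure recovery again.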